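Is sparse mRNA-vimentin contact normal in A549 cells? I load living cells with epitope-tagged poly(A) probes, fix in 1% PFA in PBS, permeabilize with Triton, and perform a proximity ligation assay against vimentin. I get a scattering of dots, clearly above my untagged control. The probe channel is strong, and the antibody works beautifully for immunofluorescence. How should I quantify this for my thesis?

Report dots divided by RNA probe volume in whole-cell stacks, along with the percentage of that volume overlapping dots. But try methanol before calling the contacts sparse. PFA can suppress this assay's signal while leaving immunofluorescence beautiful. Epitope masking is one possible reason, though unproven.

People borrow PFA from in situ hybridization for fear of losing RNA. Your probes hybridized in live cells, however, and their signal should survive methanol, so pick what works for vimentin.

After delivery and 15 minutes back in medium, immerse the coverslips in methanol for 10 minutes, then acetone for 2. Undiluted solvents at −20 °C and three PBS rinses are standard. Titrate your antibodies from two- to twentyfold beyond their staining dilution.

This advantage has not been established widely, so score roughly 30 cells under each fixation, on two occasions. Give each its own untagged control (about 0.2% overlap at most) and vimentin disruption control (6 mM acrylamide for 4 hours should remove nearly all dots). Confirm that probe volume and filament structure are retained, then choose by specific ligation signal.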